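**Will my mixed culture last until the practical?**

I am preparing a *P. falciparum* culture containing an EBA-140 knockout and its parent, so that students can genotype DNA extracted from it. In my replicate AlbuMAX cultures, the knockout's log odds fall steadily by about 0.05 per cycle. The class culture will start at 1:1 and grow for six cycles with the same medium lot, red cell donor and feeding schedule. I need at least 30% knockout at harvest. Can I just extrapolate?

A steady fall in log odds arises when two lines multiply at slightly different rates, so that their ratio changes by the same factor each cycle. The slope describes those lines under those culture conditions.

That becomes a problem when someone treats an AlbuMAX slope as the general cost of losing an invasion ligand, because the cost in human serum can be several times greater. Such a claim calls for parallel competitions with lines adapted to each medium. Your class culture, however, will grow in the very medium in which you measured the slope, with the same donor and handling. A serum arm would add nothing to your forecast.

Go ahead and extrapolate. A 1:1 mixture starts at log odds of zero, so six cycles bring it to −0.05 × 6 = −0.30. The expected knockout fraction is 1/(1 + exp(0.30)), or about 43%, comfortably above your minimum. Genotype an aliquot at mixing to confirm the starting ratio, and harvest as planned.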